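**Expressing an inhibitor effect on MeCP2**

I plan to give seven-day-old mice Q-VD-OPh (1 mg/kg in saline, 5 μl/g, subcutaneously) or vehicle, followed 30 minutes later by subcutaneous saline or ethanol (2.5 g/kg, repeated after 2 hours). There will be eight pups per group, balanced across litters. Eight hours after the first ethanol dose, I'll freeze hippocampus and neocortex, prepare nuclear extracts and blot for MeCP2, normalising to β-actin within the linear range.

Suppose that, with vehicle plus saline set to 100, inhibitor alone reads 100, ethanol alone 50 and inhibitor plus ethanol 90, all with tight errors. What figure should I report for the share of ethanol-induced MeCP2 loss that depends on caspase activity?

Let's put the two losses side by side. Without inhibitor, ethanol takes us from 100 to 50, a loss of 50 points. With inhibitor, we go from 100 to 90, a loss of 10. The inhibitor leaves the baseline alone, so it prevents 40 of the 50 points.

Could the inhibitor run short? At about 513 g/mol, 1 mg/kg gives us 2 µmol/kg, or roughly 2 to 3 µM if spread through body water. Brain levels are probably lower, and ethanol persists through the eight hours while the drug clears. However, Q-VD-OPh inhibits isolated caspases irreversibly at submicromolar concentrations, and the large rescue suggests that enough arrived in time. Even if escaped caspase activity explained all of the remaining 10 points, our figure would only rise from 80% to 100%.

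Could the denominator mislead us? Caspases can cleave actin, but that should be confined to the minority of cells undergoing apoptosis. If ethanol alone removed as much as 10% of intact actin and the inhibitor prevented this, the true MeCP2 level would be 45. We would then get 45/55, or 82%, which barely differs.

So we report about 80%, calculated as (50 − 10)/50, with a confidence interval drawing on all four groups for each region. We can say that Q-VD-OPh prevented about 80% of the ethanol-induced loss of nuclear MeCP2 at eight hours, indicating that the loss is largely caspase-dependent. That does not establish that the remaining 20% is caspase-independent, or that caspases cut MeCP2 directly.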